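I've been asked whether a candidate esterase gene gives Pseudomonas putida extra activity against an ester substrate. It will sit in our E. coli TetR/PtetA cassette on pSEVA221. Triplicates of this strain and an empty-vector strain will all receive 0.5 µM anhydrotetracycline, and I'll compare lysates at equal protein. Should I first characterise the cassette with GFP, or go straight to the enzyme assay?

A switch borrowed from another species makes me pause. Repressed genes can stay active, and a baseline that contains the activity hides the gene's contribution. This cassette, well controlled in E. coli, can run almost fully on in P. putida without inducer. Labs get mixed results with Tet designs, so anyone relying on an uninduced control should check their exact cassette and backbone.

But that error needs a sample in which repression stands in for absence, and I have none. My baseline strain doesn't carry the construct's esterase gene, so it has nothing to leak. My test strain is meant to be on, and the GFP work would mostly describe an off state that I never use.

I'll go straight to the assay, induce both strains alike, and report the activity above empty vector.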